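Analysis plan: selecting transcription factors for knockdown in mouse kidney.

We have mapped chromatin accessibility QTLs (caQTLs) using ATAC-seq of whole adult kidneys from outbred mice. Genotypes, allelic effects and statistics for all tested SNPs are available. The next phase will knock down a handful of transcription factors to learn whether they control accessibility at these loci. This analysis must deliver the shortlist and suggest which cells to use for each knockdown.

Candidates will come from motif disruption tests run within each kidney cell type's accessible regions. A kidney-wide test alone would fill the shortlist with ubiquitous factors, because unrelated variants dilute the signal of one confined to, say, the collecting duct.

Region sets will be derived from an independent adult mouse kidney single-cell ATAC atlas, with shared regions kept separate. **Both caQTLs and tested, non-associated control SNPs will be restricted to the set under test.** Otherwise, a cell type's normal motif content could pass for a genetic effect.

A motif will count as altered when its allele scores differ by more than 2, with neighboring thresholds also examined. Fisher's exact test will compare altered fractions between caQTLs and controls, corrected across every motif and set. Redundant motifs will be merged.

Because the benefit is not well benchmarked, we will compare against a covariate-matched pooled test, which will also supply broadly acting candidates. A factor will be shortlisted when the caQTL regions altering its motif are preferentially open in cells expressing it. Those cells will receive the knockdown.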